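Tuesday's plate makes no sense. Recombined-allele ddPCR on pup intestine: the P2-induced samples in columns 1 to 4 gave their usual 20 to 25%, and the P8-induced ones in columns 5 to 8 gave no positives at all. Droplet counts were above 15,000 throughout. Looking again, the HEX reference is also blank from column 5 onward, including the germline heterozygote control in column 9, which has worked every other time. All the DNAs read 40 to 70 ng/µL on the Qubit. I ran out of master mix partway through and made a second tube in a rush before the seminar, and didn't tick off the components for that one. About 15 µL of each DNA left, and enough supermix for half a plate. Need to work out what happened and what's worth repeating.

The second master mix is almost certainly at fault, since both the reference and my reliable control failed. I probably omitted the primers and probes, as normal droplet counts suggest the supermix went in. The P8 samples are therefore unmeasured, and columns 1 to 4 stand.

I'll compare raw amplitudes first. A much lower baseline from column 5 means missing probes, while a normal one suggests missing primers, if added separately, or wrong proportions.

Only the P8 samples need repeating, alongside the heterozygote, a no-template control and one P2 sample to link runs. I'll make one fresh mix with 10% extra, ticking off components and dropping replicates if needed to fit. If the baseline leaves doubt, I'll test the heterozygote and one P8 first, replacing the assay aliquots if both fail.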